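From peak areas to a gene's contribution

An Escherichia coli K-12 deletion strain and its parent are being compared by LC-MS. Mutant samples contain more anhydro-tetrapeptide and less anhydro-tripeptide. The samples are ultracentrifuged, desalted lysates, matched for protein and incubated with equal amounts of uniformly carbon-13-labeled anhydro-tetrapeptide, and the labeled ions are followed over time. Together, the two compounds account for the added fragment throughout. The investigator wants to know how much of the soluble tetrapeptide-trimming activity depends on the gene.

Start by listing the ways tripeptide can enter or leave a sample. Its amount P changes according to dP/dt = r + v − d, where r is release from the wall, v is trimming of soluble tetrapeptide, and d is further breakdown.

For fragments formed in living cells, r can differ between strains. Losing a periplasmic L,D-transpeptidase reduces the wall's tripeptide supply and can mimic a lower v. Separating those explanations takes UDP-MurNAc-tetrapeptide measurements, sacculus profiles and a comparison with import blocked.

Here, the measured molecules come from a labeled substrate added after lysis. Neither strain's wall can contribute to that signal, so r is zero. The two compounds account for all the added fragment, so d is negligible. Thus dP/dt = v, and the direct substrate-and-product interpretation holds.

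Convert labeled tripeptide areas to amounts with a standard curve, and fit the early, linear part of each time course. Subtract the slope of a no-lysate blank and divide by protein mass. The fraction of soluble trimming activity that depends on the gene under these conditions is 1 − (mutant rate / parent rate).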